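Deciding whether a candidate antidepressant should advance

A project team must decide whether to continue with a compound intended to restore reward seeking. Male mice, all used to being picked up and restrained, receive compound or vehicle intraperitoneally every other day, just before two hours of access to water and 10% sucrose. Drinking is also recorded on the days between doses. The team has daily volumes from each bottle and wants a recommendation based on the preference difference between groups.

Records like these combine the compound's action with the response to injection. Even in handled mice, an injection can increase water consumption while sucrose consumption hardly moves. On an alternate-day schedule this can recur at each dose and vanish in between. Preference, calculated as 100 × sucrose / (sucrose + water), then dips in both groups and may conceal a benefit.

To diagnose the problem, graph each drip-corrected volume by day. If vehicle animals show water peaks on dosing days, withhold the recommendation and allow about two weeks to prepare a repeat.

1. Define normal ranges using three or four sessions without injections.
2. Inject vehicle immediately before testing on every consecutive day until the compound is given.
3. Wait for water and preference to normalize on injected days, provisionally three in succession. Rest days and stable total intake cannot establish this.
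4. Retest against that vehicle baseline and a parallel vehicle group, examining both fluids.

Support for this schedule is slim, and its benefit may partly reflect the number of injections, so verify that the peaks disappear.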